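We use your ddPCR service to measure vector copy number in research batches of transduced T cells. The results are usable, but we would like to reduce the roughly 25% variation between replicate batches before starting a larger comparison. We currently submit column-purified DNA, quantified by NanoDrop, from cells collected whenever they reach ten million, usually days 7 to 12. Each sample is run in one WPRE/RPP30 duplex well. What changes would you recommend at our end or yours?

We'd fix the harvest day first, since residual unintegrated vector DNA can inflate day 7 results relative to day 12.

1. Collect at one time after transduction, ideally day 12 to 14. One to two million cells is plenty.
2. Standardize activation timing, cell density and vector dose.
3. Quantify DNA by Qubit to keep loading in range, although RPP30 corrects for modest input differences.
4. Ask us for triplicate wells with restriction digestion, about 50 ng per well, and a shared reference DNA on every plate.

Before the larger comparison, have us rerun several existing samples together in triplicate. If wells agree within about 5 to 10% but batches still differ, concentrate on culture and extraction, and compare conditions within each donor. If they don't, we should troubleshoot the assay first.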